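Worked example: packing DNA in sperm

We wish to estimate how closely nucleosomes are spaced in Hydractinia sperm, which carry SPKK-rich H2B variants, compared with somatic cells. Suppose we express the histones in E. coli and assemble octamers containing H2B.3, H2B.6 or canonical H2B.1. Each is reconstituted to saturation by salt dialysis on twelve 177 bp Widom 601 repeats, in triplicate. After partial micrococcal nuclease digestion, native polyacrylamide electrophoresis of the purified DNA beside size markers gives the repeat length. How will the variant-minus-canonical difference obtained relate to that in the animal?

Let's ask what sets the distance between nucleosomes in each setting. In the animal, spacing emerges from histone supply, remodellers, linker histones and the neutralisation of linker DNA. Basic SPKK-rich tails could plausibly influence that balance. In our tube, salt dialysis first deposits an H3–H4 tetramer on each strong 601 positioning sequence, and the H2A–H2B dimers join as the salt falls further. We have placed those sequences 177 bp apart, so the positions are essentially chosen before the H2B variant has any say.

Could a variant override the template? To change the average repeat, it would need to pull successive nucleosomes progressively further from their preferred sites. A repeat only 10 bp longer would require about 110 bp of accumulated displacement across the array. That is very unlikely with twelve strong sites filled and no remodeller present. Any compaction differences wouldn't help us either, because folding changes distances in space, while our gel measures lengths of purified DNA.

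We might also wonder whether the extended tails protect linker DNA from the nuclease. They could well slow digestion or leave the fragments slightly longer through reduced end trimming. But that shifts the bands without changing the increment between them. If we plot fragment length against nucleosome number, the intercept may move while the slope stays the same.

We should therefore get about 177 bp for H2B.1, H2B.3 and H2B.6 alike, and a variant-minus-canonical difference of essentially zero, whatever the difference in the animal. The measurement returns the spacing we built into the DNA, so it cannot estimate the biological difference or show that there is none. To get that number, we should digest nuclei from sperm and somatic cells over a nuclease series and compare the ladder slopes. To isolate the variants' own contribution, we could assemble them on long, non-positioning DNA with a chaperone and a spacing remodeller.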